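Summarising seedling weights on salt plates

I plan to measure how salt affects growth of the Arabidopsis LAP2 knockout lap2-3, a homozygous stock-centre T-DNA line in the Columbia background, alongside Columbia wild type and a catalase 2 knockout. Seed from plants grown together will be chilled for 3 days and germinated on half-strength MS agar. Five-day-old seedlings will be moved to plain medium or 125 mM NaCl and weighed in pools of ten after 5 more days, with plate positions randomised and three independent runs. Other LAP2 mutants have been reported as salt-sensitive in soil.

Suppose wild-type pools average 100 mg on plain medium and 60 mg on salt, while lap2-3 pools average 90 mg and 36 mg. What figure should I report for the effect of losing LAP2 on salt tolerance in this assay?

I'd start with what a salt-to-control weight ratio assumes. It suits healthy lines of similar vigour, where size differences scale proportionally and most of the final weight is gained during treatment. Does lap2-3 fit? It reaches 90% of wild-type weight on plain medium, so it is hardly a sickly plant with little growth left to lose. Matched seed and transfer after germination also largely keep seed quality and salt-delayed germination out of the comparison.

Could weight carried over at transfer distort the ratio? If five-day-old pools weigh roughly 10 mg for wild type and 9 mg for the mutant, salt allows about 56% and 33% of normal weight gain, respectively. That makes the contrast slightly stronger. To erase it, the mutant would have to start far smaller than wild type and then nearly catch up on plain medium, which I find unlikely.

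The comparison also assumes that the lines differ only at LAP2, and stock-centre T-DNA lines can carry extra insertions. But a second lesion would have to cause much of the salt response itself, when other LAP2 mutants already point in the same direction. Soil and agar differ, so complementation or a second allele on these plates would firm up the attribution, but LAP2 loss is the likeliest cause.

So I'd normalise each genotype to its own control. Wild type retains 60/100, or 60%, of its fresh weight, and lap2-3 retains 36/90, or 40%. I'd report that lap2-3 has one-third lower relative salt tolerance (0.40/0.60 = 0.67), a drop of 20 percentage points, after five days on 125 mM NaCl. I'd calculate that ratio within each run and take its confidence interval from the genotype-by-salt interaction on log weights. The direct comparison on salt, 36 against 60 mg, gives a 40% deficit, but that includes the mutant's 10% baseline shortfall.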